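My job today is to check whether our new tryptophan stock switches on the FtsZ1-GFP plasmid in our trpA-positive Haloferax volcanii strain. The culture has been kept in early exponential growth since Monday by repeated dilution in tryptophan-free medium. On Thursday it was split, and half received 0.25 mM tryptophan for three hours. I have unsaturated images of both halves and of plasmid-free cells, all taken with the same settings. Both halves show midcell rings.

The obvious move is to treat the untreated half as a low baseline and ask whether the treated half is brighter. Is there any reason to distrust that here?

There would be if these cells had come straight from stationary phase. The promoter leaks then, and a stable, polymerizing fusion can form foci as often without inducer as with continuous induction, although they are roughly ten times dimmer. Those spots take about 12 hours of regrowth to clear, while the bright induced ones often linger and are probably aggregates.

This culture, however, has been dividing without tryptophan for three days. Any stationary-phase buildup was diluted long ago, and faint rings in untreated cells are no surprise. I need no extra regrowth or clearance series.

I will go ahead with the ordinary comparison. I will outline cells, subtract background from each mean pixel value, and plot the three samples on a logarithmic axis. If the treated half sits clearly above the untreated half, I will record that the stock works.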